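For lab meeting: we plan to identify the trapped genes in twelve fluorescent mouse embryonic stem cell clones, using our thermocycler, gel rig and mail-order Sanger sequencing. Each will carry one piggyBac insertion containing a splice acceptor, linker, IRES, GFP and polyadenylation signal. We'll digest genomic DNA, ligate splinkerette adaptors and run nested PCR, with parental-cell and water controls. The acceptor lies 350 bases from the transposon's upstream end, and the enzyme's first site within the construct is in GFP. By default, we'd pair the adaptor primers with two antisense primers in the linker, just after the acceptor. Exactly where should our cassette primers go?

Primers just downstream of a splice acceptor are natural for RNA-based identification, where splicing brings the trapped exon directly against the cassette. Splinkerette PCR uses genomic DNA, so the 350 bases upstream of the acceptor remain in the template. The linker position works only if it stays connected to the genomic flank after digestion and lies close enough to read across the junction.

The first condition is met. The enzyme's first site in the construct is in GFP, so one fragment carries the upstream flank, transposon end, acceptor and linker. Antisense linker primers extend towards the adaptor at the nearest genomic cut, and point away from the adaptor ligated within GFP.

The distance is also acceptable. Allowing about 50 bases for the acceptor and primer offset puts the junction roughly 400 bases into the read. An ordinary Sanger read of 700 to 900 bases then reaches 300 to 500 bases into the flank, or to the adaptor if that comes first. A few dozen bases of unique sequence usually suffice for mapping. Primers nearer the transposon end would shorten the product, but an extra 400 bases is little burden for nested PCR, and moving them would not rescue a flank cut too short to map.

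Some splice acceptors derive from mouse genes, but priming in the construct's linker avoids the acceptor itself, and the parental control would expose endogenous products. With one insertion per clone, competing junctions should not produce mixed traces.

Nothing here poses enough risk to change the default. Both cassette primers should go in the linker, antisense, with the outer one nearer the IRES and the inner one nearer the acceptor. Sequencing from the inner primer will read through the transposon end and its TTAA junction into the trapped locus.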